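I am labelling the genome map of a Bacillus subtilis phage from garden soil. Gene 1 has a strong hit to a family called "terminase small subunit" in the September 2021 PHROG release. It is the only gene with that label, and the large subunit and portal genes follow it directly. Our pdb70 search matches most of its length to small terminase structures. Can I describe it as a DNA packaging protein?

The usual approach is to copy the family label, which fails if the family is misnamed. That becomes likely when a role is duplicated and both neighbors and structure suggest another job. In Kuttervirus, for example, the "terminase small subunit" phrog_800 lies among nucleotide metabolism genes and resembles deoxynucleoside kinases, so its label should be overridden.

Your gene is the sole candidate, sits beside the large subunit and matches the expected structures. Keep "terminase small subunit", cite the release and describe it as predicted to function in DNA packaging.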